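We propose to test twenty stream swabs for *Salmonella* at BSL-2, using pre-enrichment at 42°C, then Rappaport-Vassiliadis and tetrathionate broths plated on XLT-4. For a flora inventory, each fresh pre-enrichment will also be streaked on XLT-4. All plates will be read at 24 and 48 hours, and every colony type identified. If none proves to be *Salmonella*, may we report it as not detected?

I checked whether all your negatives would hang on one step, since a single failure could then pass for several confirmations. Two-broth surveys have that weakness: both broths can lose *Salmonella* that remains culturable from the pre-enrichment, possibly because water has stressed the cells.

That error requires every route to run through those broths. Your inventory plates do not, and because you identify every colony type, *Salmonella* growing there would be recognised. Broth intolerance therefore could not explain a wholly negative set.

The conclusion is sound, and I request no additions. Proceed as written and report "not detected by culture" for those swabs, listing the media used.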